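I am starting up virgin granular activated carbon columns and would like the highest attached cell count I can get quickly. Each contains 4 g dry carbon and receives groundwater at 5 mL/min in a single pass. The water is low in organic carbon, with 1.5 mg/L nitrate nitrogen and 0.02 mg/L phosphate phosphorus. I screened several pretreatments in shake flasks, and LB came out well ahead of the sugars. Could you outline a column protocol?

Use sucrose for the columns. Your flasks rewarded LB for carrying nitrogen and phosphorus into a small, fixed volume of water. In a column, fresh minerals keep arriving while sucrose remains adsorbed, and you can expect several times more biofilm than with LB.

1. Check the total mineral delivery, since this decides the substrate. Supply per gram is concentration × flow × time ÷ dry mass. Your 7.2 L per day for eight days gives 14.4 L per gram, containing about 22 mg nitrogen and 0.29 mg phosphorus.

2. Set that against demand. At a molar C:N:P ratio of 100:10:1, 10 mg of substrate carbon requires about 1.2 mg nitrogen and 0.26 mg phosphorus. This assumes complete consumption and is probably high, so your supply should suffice. If it drops far below that, increase the flow or compare sucrose and LB in small flowing columns.

3. Shake each 4 g portion in 200 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Do not substitute acetate, which adsorbs poorly, or glucose, of which about half can wash off.

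4. Calculate uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass. Aim for about 10 mg carbon per gram.

5. Rinse briefly, pack and start the groundwater, which provides both cells and minerals. Keep it single-pass, because the advantage may not survive recirculation.

6. Harvest around day eight. That timing is approximate, so sample on either side if it matters.

7. Sonicate the granules and count cells per dry gram by flow cytometry, alongside an unloaded column. Keep extraction identical, since one sonication may release less than half.

The young biofilm will have low diversity, and by about two months it should resemble that on unloaded carbon. This advice rests on one groundwater, so an LB column is a useful check on yours.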